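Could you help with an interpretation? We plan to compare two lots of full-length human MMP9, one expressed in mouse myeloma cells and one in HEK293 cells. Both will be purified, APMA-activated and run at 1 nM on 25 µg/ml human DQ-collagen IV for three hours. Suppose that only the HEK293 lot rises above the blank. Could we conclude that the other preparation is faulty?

Your plan resembles a comparison across species, where a substrate that suits one enzyme can hide the activity of another. Mouse MMP9 reportedly stays at blank level on this collagen despite being active, for unknown reasons.

That problem requires the mouse enzyme, however. The host cells don't change which gene is expressed, and both your lots are human MMP9, which gives a reproducible signal under exactly these conditions. So yes, a flat trace would indicate poor activation or quality, with the rising lot showing that the substrate and reader work. Run the collagen assay as planned and compare blank-subtracted slopes.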